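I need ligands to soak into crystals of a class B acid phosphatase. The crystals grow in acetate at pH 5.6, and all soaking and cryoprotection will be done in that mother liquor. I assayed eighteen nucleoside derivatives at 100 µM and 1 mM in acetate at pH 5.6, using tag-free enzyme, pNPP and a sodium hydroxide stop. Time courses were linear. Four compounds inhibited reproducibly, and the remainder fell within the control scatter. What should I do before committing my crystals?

Measure inhibition constants for your four hits in the buffer you already use, and let those set the soaking order. Vary substrate concentration S from below to above Km at several inhibitor concentrations I. Fit v = Vmax·S/[Km(1 + I/Ki) + S], and compare that competitive model with mixed and uncompetitive alternatives before trusting Ki.

The other fourteen can be set aside. Rejecting compounds from a single acidic assay is risky when they are destined for different conditions, since some ligands inhibit these enzymes appreciably only at higher pH. Here, however, growth, soaking and cryoprotection all take place at pH 5.6, exactly where you measured. Finding inhibition at pH 8 would not improve your choice for these crystals.

Begin with the tightest inhibitor, dissolved in mother liquor at well above its Ki if solubility allows. Check that adding it has not shifted the pH, and include it in the cryoprotectant so that it does not wash out. Try a spare crystal first, because a good inhibitor can still crack the lattice or fail to reach its site.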